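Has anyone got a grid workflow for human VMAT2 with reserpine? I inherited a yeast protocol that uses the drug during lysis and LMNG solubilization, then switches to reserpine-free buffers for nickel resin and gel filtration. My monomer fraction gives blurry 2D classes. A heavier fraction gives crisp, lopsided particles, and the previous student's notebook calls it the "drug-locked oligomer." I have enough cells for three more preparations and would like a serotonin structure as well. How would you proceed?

The most important change is to add reserpine once the protein is pure. Its reputation for never letting go comes from energized membranes. With your protocol the pocket can end up empty, and it is unclear whether the drug fails to bind or leaves along the way. Purified VMAT2 can nevertheless take it up with no proton gradient.

1. Make your loading step two hours on ice with 100 µM reserpine, in molar excess over transporter. Binding can withstand one further drug-free gel filtration and concentration, so you need not put reserpine in every buffer.

2. Split your next extraction into treated and untreated halves and overlay the traces. This tells you whether early drug promotes the heavy fraction, though it cannot tell you whether drug remains bound.

3. Find out what the lopsided particles are. They could be VMAT2 stuck to a yeast complex such as cytochrome c oxidase. Check for a yellow tint and unexpected gel bands, and request a mass spectrometry search covering all yeast proteins.

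4. If it is a uniform host complex, consider using it, as the small monomer aligns poorly. Keep early reserpine if that generates the particle, and still load at the end.

5. Freeze samples with and without late loading. For the latter, begin with an unliganded, lumen-facing, partially occluded model. Successful loading should give a cytoplasm-open state, but build reserpine only if you see its density.

6. For serotonin, use protein that has never met reserpine. Add 1–10 mM last, leave it for an hour on ice, and freeze without another column.

7. Assess any partner with colocalization and co-immunoprecipitation, and superimpose partner-free structures to spot distortion.

This advice has a thin structural basis, and not every lab sees the same behavior. Use step 5 to verify it before committing your remaining cells.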